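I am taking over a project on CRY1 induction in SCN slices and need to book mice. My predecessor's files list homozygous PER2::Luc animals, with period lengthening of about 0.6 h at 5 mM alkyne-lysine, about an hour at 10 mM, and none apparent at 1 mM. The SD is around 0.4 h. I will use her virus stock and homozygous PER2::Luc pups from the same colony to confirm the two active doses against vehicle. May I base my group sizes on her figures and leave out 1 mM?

Yes, her figures are the right starting point. Borrowed effect sizes become misleading when a change of reporter also changes the induced protein or one of its partners. For example, going from the PER2::Luc fusion to pCry1-Luc, where PER2 is native, can enlarge the response to CRY1 and uncover activity at a low dose. Your pups carry the same fusion as hers and come from the same colony, so no such adjustment is needed.

Do the ordinary calculation on the smaller of the two effects. For 80% power with two comparisons to vehicle, you need about 19 × (SD/effect)² + 1 slices per group. Entering 0.4 h and 0.6 h and rounding up gives 10 each for vehicle, 5 mM and 10 mM. Add your normal allowance for failed cultures.

You can omit 1 mM, since your aim is to confirm the active doses. Randomise slices across treatments, estimate period over several cycles before and after dosing, and compare each group's change with that of vehicle.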